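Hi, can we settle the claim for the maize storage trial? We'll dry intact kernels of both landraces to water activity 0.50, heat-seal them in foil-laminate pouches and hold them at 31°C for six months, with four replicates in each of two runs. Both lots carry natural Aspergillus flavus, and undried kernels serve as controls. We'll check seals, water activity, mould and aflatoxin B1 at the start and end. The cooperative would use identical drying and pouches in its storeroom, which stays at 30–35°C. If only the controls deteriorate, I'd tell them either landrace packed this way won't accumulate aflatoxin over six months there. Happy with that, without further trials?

A water activity of 0.50 is far below the roughly 0.80 that Aspergillus flavus needs to grow, and toxin production needs wetter conditions still. Spores may survive, but for your advice to fail after a clean trial, some of the cooperative's grain would have to become much wetter than yours.

Could the gap between 31°C and a storeroom at 30–35°C do that? Warming sealed grain by a few degrees shifts its water activity only slightly. Temperature swings can move moisture within a package, but air at 35°C and 50% relative humidity must cool to about 23°C before it condenses. The stated range comes nowhere near that.

Might the landraces behave differently? They could hold different amounts of water at the same water activity, but you are drying to the quantity that governs fungal growth, and testing both anyway. Humid storeroom air is also of little consequence behind sealed foil, and your final seal and water activity checks will test that barrier over the full period. The cooperative will use the same drying and pouches, so the result should transfer.

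What about insects creating damp pockets? Intact, very dry kernels in an airtight pouch are poor material for an infestation, and respiration would exhaust the oxygen long before it produced enough water to matter. A torn pouch would be another matter, but that grain would no longer be packed as you describe.

Could the trial pass simply because nothing was there to make toxin? Both lots carry the fungus naturally, and the undried controls show whether it grows and whether aflatoxin rises. Even if these strains were weak producers, a more toxigenic strain could not grow at 0.50 either. Toxin formed before packing would persist, but your claim concerns accumulation, which the starting and final measurements address.

Yes, I'm happy with that. If only the controls deteriorate, tell the cooperative that either landrace, dried and sealed this way, won't accumulate aflatoxin over six months in that storeroom. No further trials are needed.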